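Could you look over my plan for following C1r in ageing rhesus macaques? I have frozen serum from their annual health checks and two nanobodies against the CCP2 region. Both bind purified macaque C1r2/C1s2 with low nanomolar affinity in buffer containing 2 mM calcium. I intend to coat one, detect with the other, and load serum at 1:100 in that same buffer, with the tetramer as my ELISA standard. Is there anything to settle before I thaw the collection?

Change the diluent: leave out the calcium and add 5 mM EDTA. Serum C1r is mostly assembled with C1s and C1q into calcium-dependent C1, which probably hides CCP2 epitopes. Your affinity measurements lacked C1q and tested each binder singly, so the pair could still miss serum C1r. Do not count on a hundredfold dilution to release it.

1. Make PBS with 0.05% Tween-20 and 0.5% BSA, including 1 mL of 0.5 M EDTA per 100 mL.
2. Use it for the 1:100 dilution, all further dilutions and the standards. Multiply tetramer mass by 0.52, the human conversion, to approximate C1r mass.
3. Capture for two hours at 37 °C, then wash and detect.

The evidence for this is narrow and may not transfer to your macaque pair, so begin with one spare serum. Test it and purified C1r with and without EDTA. A rise in serum alone points to unmasking. Before thawing the rest, confirm that extra EDTA adds no signal, that corrected dilutions agree, and that C1s and C1r-depleted serum read near blank.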